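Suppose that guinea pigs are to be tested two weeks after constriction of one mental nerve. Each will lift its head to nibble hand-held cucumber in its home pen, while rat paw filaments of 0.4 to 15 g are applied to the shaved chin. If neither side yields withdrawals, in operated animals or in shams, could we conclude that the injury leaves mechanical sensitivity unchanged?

The verdict would rest on a maximum force established for something else. Wherever that is so, a negative may mean only that the input never became large enough. The enzyme CaMKII offers an example. A spin that pellets clusters of its alpha form leaves most beta clusters suspended, probably because they are smaller or looser, and beta seems not to cluster until it is spun harder.

Here the 15 g filament may be the gentle spin. Two groups with quite different thresholds would look identical if both lay above it, and an effect of injury would be dismissed. We could say only that these forces evoke no withdrawal during feeding.

In rats eating from the hand, chin thresholds average about 16–32 g, and filaments must reach 40 g. For guinea pigs this is a suspicion to be checked. Pilot unoperated animals with added 26, 33 and 40 g filaments, looking for brisk flinches and not a head merely pushed aside. A suitable range should bracket three baselines per side. Then judge each side against its baseline and against shams, since in rats the uninjured side's threshold can climb after surgery and create a false impression of hypersensitivity.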